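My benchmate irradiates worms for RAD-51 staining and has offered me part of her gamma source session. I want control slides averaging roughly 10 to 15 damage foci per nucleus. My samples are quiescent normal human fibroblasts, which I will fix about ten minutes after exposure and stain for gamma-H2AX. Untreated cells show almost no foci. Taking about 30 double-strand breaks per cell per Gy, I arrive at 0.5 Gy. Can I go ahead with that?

The usual approach divides the desired foci by the break yield, and its weakness is the assumption that each predicted break becomes a focus. That matters for your benchmate. In wild-type worm mid-pachytene nuclei at one hour, RAD-51 rises by only about 0.7 foci per Gy, a third of what break yields suggest. She should work from counts, around 12 at 10 Gy and 25 at 30 Gy, and remember that 60 Gy or more alters their chromosomal distribution.

You are scoring early gamma-H2AX in nondividing human fibroblasts. This mark does not require RAD-51 loading, and at low doses it tracks breaks roughly one for one. Your calculation is therefore suitable: 0.5 Gy gives about 15 breaks, with a similar or somewhat smaller number of visible foci.

Go ahead at 0.5 Gy without applying the worm correction. Keep the fixation time consistent and process a sham-exposed coverslip alongside. Focus yields, including those for worms, are not consistent across laboratories, so each of you should check the counts on your first slides.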